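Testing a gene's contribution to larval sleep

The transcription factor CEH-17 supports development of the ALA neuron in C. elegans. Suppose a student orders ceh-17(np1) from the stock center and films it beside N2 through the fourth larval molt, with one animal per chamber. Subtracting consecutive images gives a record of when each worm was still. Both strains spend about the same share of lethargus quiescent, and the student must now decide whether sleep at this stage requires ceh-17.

This comparison tests two whole genomes. The stock also carries fln-2(ot611), an X-linked nonsense allele, and this or another background variant conceals a quiescence deficit. Outcrossed ceh-17 mutants have shorter sleep bouts and longer motion bouts within a lethargus of normal length. Filming more stock animals cannot remove the bias.

First, genotype fln-2 by sequencing or allele-specific PCR in the mutant, the controls and the males used for mating. Backcross to verified wild type, keeping lines that retain np1 and lack ot611. Then film wild type, stock and outcrossed animals under matched conditions, and compare quiescent fractions and bout durations.

Next, plot each sleep bout's duration against that of the motion bout before it. Wild-type worms sleep longer after longer activity. Test for a genotype difference in slope, allowing for repeated bouts within animals. This relationship is impaired in both ceh-17 backgrounds, even when totals look normal.

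Until these checks are complete, report only that the tested strain had similar total quiescence. Identifying fln-2 as the suppressor would require reintroducing ot611 alone.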